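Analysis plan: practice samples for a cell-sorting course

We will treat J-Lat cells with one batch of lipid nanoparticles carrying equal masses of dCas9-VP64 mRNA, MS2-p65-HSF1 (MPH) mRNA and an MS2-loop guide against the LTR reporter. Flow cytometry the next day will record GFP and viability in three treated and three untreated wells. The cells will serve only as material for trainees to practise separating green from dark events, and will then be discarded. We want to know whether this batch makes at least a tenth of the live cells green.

The comparison will be between treated and untreated cells.

An MPH-rich mix can activate the J-Lat reporter even when its guide targets nothing. That matters whenever fluorescence is taken as evidence that a guide works. For that purpose, a new mix would start at 0.8 : 0.00625 : 1 by mass of dCas9-VP64, MPH and guide, and be judged against a matched scrambled guide. Here the cells are only sorting material. A green cell is equally useful however its reporter was switched on, so a scrambled arm could not change the decision.

We will gate on live single cells, set the GFP boundary using the untreated wells, and apply it unchanged to all samples. We will report the green percentage and viability of each well, along with the group means. Any increase will be attributed to the preparation as a whole.

If the treated wells average at least ten percent green among live cells, we will use the equal-mass batch for the course. Otherwise, we will prepare different practice material.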